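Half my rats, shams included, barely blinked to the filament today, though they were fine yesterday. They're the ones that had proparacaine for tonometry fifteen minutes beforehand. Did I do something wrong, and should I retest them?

It's almost certainly the proparacaine, which can blunt corneal sensation for up to an hour, so the only mistake was the order of tests. Exclude those rats' scores for today and note why.

Retest tomorrow at the usual time with the same filament and handler, ideally including the whole cohort so the results are comparable. Check the corneas first, since numb eyes dry out and scratch easily. If any rat still responds poorly, stain with fluorescein and let any abrasion heal before trying again.

In future, do the filament test before tonometry, or on a separate day. If you have a rebound tonometer such as a TonoLab, you can skip the anesthetic altogether.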